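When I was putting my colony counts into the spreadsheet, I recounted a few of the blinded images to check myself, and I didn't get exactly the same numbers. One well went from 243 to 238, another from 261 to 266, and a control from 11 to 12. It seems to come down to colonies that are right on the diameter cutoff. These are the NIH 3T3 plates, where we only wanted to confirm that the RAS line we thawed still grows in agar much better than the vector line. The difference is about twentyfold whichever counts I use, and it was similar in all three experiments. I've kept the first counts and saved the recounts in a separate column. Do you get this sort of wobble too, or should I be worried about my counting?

That wobble is normal, and there's nothing wrong with your counting. Your larger counts moved by about 2%, in opposite directions, and the control moved by a single colony. Colonies sitting right on a diameter cutoff will fall on either side from one look to the next, whoever is counting.

A roughly twentyfold difference in three experiments, scored blind, comfortably answers your question: the thawed RAS line still grows far better in agar than the vector line.

Keeping the first counts and saving the recounts separately was the right call, and there's no need to recount the rest. Note the cutoff in your records, plot the RAS and vector means for each experiment, and go ahead and use the cells.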